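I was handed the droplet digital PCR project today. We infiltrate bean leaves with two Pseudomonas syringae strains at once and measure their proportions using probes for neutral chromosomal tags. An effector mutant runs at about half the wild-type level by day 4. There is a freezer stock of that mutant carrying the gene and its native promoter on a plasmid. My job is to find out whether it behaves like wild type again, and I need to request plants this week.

What catches my eye is that a small defect is being repaired from a plasmid. Such rescue can be invisible on day 4, absent or partial on day 7, and apparently complete by day 14. Counting droplets changes nothing about that biology. Dosage or expression might cause the lag, but that is untested.

First I need a wild-type growth curve, so I can place harvests in rapid growth, at the start of the plateau and late in the symptomatic plateau. At 5 × 10⁴ CFU/ml, I expect days 4, 7 and 14. I am recording the last as primary now and requesting plants accordingly. The evidence covers few genes in one host, so mine may differ.

Next I will mix wild type 1:1 with the mutant, the complemented strain and an empty-vector mutant, separately, saving each inoculum. Every mixture needs at least three replicates per harvest in three experiments. I will also plate some homogenate, both to check plasmid retention and because PCR can count DNA from dead cells in older lesions.

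My index is the test-to-wild-type tag ratio in the leaf divided by that in the inoculum. Working in logs, with confidence intervals, I will compare the complemented strain with the mutant and with an index of 1 on each day. No significant gain over the mutant means no detectable rescue. A gain that stays below 1 is partial. A gain indistinguishable from 1 fits full rescue, though a wide interval would leave me unsure. The mutant must still be attenuated that day, so a fading defect would have to be tested before it disappears.

If the late harvest is also negative, I will compete wild type carrying the construct against plain wild type in leaves and rich medium. A leaf-only cost suggests an infection-specific effect, while a cost in medium suggests general burden. Then I would try independent deletions and a single-copy insertion.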